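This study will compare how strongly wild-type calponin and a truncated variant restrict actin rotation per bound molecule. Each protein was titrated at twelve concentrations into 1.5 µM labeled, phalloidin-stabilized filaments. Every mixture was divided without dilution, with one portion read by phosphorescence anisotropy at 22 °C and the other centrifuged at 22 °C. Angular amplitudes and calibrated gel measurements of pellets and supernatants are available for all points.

Occupancy would need remeasuring for each variant if it were predicted from binding constants obtained at another actin concentration, because those constants may not transfer even after depletion correction. Here, both readings come from the same mixtures at the same temperature, so the analysis will use the existing data.

We will calculate v as calponin bound per actin protomer and fit the amplitudes to θ(v) = θsat − (θsat − θ0)(1 − v)^n. Each variant's maximal restriction, θ0 − θsat, will be reported alongside n, the approximate number of protomers affected per molecule. Cooperativity will be claimed only if this model clearly outperforms a straight line.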